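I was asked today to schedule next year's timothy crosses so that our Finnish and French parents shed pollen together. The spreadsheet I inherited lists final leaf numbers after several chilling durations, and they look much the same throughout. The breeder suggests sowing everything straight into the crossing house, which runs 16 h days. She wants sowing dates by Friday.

Timothy often finishes with about the same leaf number even when cold brings heading forward by weeks or makes it possible at all. I must therefore mark these parents' cold requirements as undetermined, and any dates I give on Friday are provisional.

What I need is heading under our own lights. Reports of flowering elsewhere won't do, because northern material can head unchilled at 20 h yet require cold at 16 h. Nor can I rely on origin alone.

I'll give the parents and known checks 0, 2, 10, 12 and 15 weeks of short days at 4–6 °C, timed to enter 15–20 °C and 16 h together. For about 100 days I'll log heading, including failures. I'll separate vegetative, elongating and generative tillers, dissecting doubtful tips, since a jointed stem may never supply pollen.

Each parent gets the chilling duration beyond which heading date and generative percentages stop improving. I'll check side tillers separately because main tillers saturate sooner. Then I can count backwards from crossing day. Runs can disagree, so I'll repeat this before fixing the calendar.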